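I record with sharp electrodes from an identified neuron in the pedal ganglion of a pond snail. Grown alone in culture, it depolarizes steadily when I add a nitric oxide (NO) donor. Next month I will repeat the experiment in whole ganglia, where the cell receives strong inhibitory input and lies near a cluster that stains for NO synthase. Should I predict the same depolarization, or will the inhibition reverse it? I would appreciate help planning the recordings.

A donor response is the difference between what a cell does with the NO it already has and what it does with more. Your cultured neuron starts with little. In the ganglion, NO can diffuse from that cluster without any synapse and may already saturate the response. This is called occlusion. If release is continuous, expect a smaller depolarization, possibly none. The inhibitory connections alone do not predict a reversal, because NO may increase excitatory input too.

1. Apply the same dose in culture and ganglia. Measure the potential between spikes beforehand, at 30 seconds and at 3 minutes.

2. Set up the deciding comparison. Incubate one group of ganglia in 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours to suppress NO synthesis, and another in vehicle for equally long.

3. Give both groups the original donor dose, which bypasses the blocked enzyme. Calculate each response as the potential after minus the potential before, and compare the groups directly. Recovery toward the culture value supports occlusion. Adjust the incubation until that recovery levels off.

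4. Check the baseline. Removing a steady depolarizing signal should make it more negative, and an NO scavenger should do likewise.

5. If nothing recovers, examine incomplete inhibition, drug access through the sheath, opposing synaptic input and changes caused by culturing.

Do not rely on cadmium or low-calcium saline to isolate the direct effect. Besides blocking synapses, they can reduce NO synthesis and silence calcium-activated potassium channels through which NO acts, so they may erase the response you are looking for.

The evidence for this approach comes from one cell type, with saturation inferred without measuring NO. Weak or intermittent release, or fast perfusion, could leave your ganglia fully responsive, so let your own inhibitor and vehicle groups decide.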